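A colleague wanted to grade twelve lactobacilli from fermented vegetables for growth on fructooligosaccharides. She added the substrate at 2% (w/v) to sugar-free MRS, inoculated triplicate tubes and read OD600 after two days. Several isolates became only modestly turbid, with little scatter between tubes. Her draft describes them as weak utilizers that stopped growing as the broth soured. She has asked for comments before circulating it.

The readings describe growth at one concentration, which is too little to support the word "weak." Using 2% assumes that yield levels off once sugar is plentiful. Yet final biomass can fall as an oligosaccharide increases, and a reading at 2% can miss nearly half of the attainable yield. Agreement between tubes cannot reveal this. The evidence is limited and concerns bifidobacterial growth on 2′-fucosyllactose, so she needs to check whether her lactobacilli behave similarly.

I recommend the following work.

1. Prepare the substrate at 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, keeping the base medium at equal strength. Covering this range matters most, because too little sugar also lowers yield.
2. Include a known utilizer and every isolate she would call weak or moderate. Use equal inocula, with no-sugar and lactose controls. Add a glucose control for isolates that cannot use lactose.
3. Record curves from three biological replicates for about 72 hours. Her two-day reading could precede a second growth phase.
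4. Subtract blanks, plot final OD against concentration and verify each peak in a separate run.
5. Compute 1 − (OD at 2% / peak OD) to find the fraction of yield her screen missed.
6. Grade all twelve near the peak, retaining a second concentration in case their optima differ.
7. Report each OD with its concentration, the peak and any change of grade.

She should also withdraw the souring explanation for now. A simple acid ceiling would make yield flatten as sugar rises, and would not by itself explain a fall. If she finds a decline, she should measure starting and final pH and residual sugar, run a parallel lactose series where usable, and try another supplier's substrate. Acidity, osmotic effects and impurities all remain possible.

Meanwhile, the draft can give the OD reached on 2% substrate and state that this may underestimate maximum yield.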